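Anyone analysing urine would assume that dividing by osmolality removes the effect of dilution. It does so only for compounds that dilute with the urine. If drinking cuts osmolality to a quarter while a background signal stays flat, the correction manufactures a fourfold rise.

Skin researchers face something similar when they irradiate one face of a mouse ear and use the other as a control. The shaded face loses deep pigment, for unknown reasons, which exaggerates the exposed face's gain. Each method goes wrong because its reference doesn't behave as assumed.

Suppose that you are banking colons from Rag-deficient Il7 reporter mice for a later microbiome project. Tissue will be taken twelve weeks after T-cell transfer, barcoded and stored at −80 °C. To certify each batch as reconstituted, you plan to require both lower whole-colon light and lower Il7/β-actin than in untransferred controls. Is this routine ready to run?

Your second criterion also relies on a denominator that treatment changes. Like osmolality or the shaded face, the colon's supply of β-actin can fall, because T cells reverse the epithelial overgrowth of lymphopenic mice. The difference is that your numerator comes from those same cells, so their loss largely cancels. The ratio stays higher than the image suggests, and your rule could reject well-reconstituted batches.

Successful transfer can actually raise colonic Il7/β-actin while lowering the light. The T cells consume IL-7, apparently removing a brake that IL-7 receptor signalling puts on the gene. Experience differs between laboratories, so we advise a pilot before you require either direction.

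Confirm engraftment directly by flow cytometry. In the pilot, measure light, qPCR, crypt height and producers per crypt at the same time point. Check that the fold change in light, divided by that in producer number, moves with the qPCR. Set limits from those animals, and remove the requirement that Il7/β-actin must fall.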